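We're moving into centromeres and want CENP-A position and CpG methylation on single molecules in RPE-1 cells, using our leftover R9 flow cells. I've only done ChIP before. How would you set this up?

I'd use DiMeLo-seq, in which an antibody directs protein A fused to Hia5 to methylate adenines near CENP-A. Nanopore sequencing then reads those marks and native CpG methylation on the same molecule. Follow the published protocol from the Altemose, Streets and Straight groups, and avoid PCR, which erases both marks.

Start with 2 to 5 million unfixed cells per condition. Permeabilise with 0.02% digitonin for five minutes on ice, bind antibody at about 1:50 overnight at 4 °C, wash, and bind about 200 nM pA-Hia5 for two hours. Wash thoroughly, since free enzyme creates background, then activate for two hours at 37 °C with 800 µM fresh SAM, replenishing halfway. Include IgG and untreated controls, plus free Hia5 to measure accessibility. Check your antibody by immunofluorescence under these conditions first, because ChIP performance may not carry over, and use pAG-Hia5 for a mouse antibody.

Extract gently with wide-bore tips, aiming for an N50 of 30 to 50 kb. Check the pore counts on your old flow cells and make sure you can get an R9-compatible kit such as LSK109 or LSK110, since Kit 14 is for R10. If kits are unavailable, switch to R10, which also gives better basecalls and simpler analysis in Dorado.

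Save the raw signal and test your calling software beforehand. On R9.4.1, basecall with Guppy and call CpGs with Nanopolish or nanoHiMe. Megalodon's Rerio all-context model reports both marks, but nearby methyladenines shift the current and can make its CpG calls unreliable just where CENP-A sits. Call adenines separately in roughly 50 bp windows, using nanoHiMe or averaged Megalodon probabilities, with thresholds set against your controls. Then join the calls by read ID and position.

Map with Winnowmap2 to the diploid RPE-1 assembly, because centromeres differ greatly between individuals. CHM13 is a fallback for rough profiles, while hg38 is unsuitable.

Pilot one flow cell before scaling up, looking for CENP-A signal within the dip in CpG methylation in each active array. Caller accuracy may differ in satellites, so check that the dip matches your untreated control. A MinION cell gives only a few-fold coverage, so you'll need several for depth. Alternatively, AlphaHOR-RES enriches alpha satellite by restriction digestion and size selection, which is worthwhile if you can give up the chromosome arms.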